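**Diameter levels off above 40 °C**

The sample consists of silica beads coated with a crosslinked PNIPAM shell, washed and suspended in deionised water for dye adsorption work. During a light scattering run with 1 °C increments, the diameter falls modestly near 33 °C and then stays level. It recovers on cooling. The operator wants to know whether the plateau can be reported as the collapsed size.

The usual first move is to average the plateau readings, and that is correct here. Slow heating can mask shrinkage when PNIPAM chains are uncrosslinked and free to regroup into particles whose size depends on heating rate. This shell is crosslinked, so it should reach an equilibrium thickness around its rigid core.

Confirm that readings are steady within each hold and that the viscosity setting follows temperature. Then report the plateau diameter and the percentage reduction, 100 × (1 − hot diameter/cold diameter), with the medium and programme. No rapid-heating run is needed.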